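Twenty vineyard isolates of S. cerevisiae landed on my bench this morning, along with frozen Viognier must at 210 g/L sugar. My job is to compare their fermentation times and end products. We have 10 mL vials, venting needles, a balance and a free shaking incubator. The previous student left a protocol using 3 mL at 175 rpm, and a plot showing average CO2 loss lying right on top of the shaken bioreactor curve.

That plot tempts me, but it would look just as good with acetaldehyde and acetic acid far above wine levels, which is what shaking 3 mL produces. Shaking 5 mL tends to pull acetic acid down instead. Either way, mixing costs me replicate agreement, so I'll fill to 5 mL and leave the racks still.

Since other groups report mixed outcomes, I'll verify this first with four isolates, six vials apiece, static versus shaken. I'm looking for smaller within-isolate CVs (100 × SD / mean) and ordinary wine concentrations of both compounds.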